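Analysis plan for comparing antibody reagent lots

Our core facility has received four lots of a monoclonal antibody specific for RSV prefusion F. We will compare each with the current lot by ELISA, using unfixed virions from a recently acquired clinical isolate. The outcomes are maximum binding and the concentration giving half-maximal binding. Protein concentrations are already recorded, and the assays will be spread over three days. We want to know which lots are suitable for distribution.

The usual approach would be to coat all plates together and refrigerate them until needed. We will instead coat each day at 20 °C, because many clinical RSV isolates are less stable at 4 °C. A sensitive isolate can lose much of its prefusion signal in one refrigerated day while total F holds steady. A good lot tested later could then appear weak.

1. By default, a fresh aliquot will be diluted in PBS and coated at a controlled 20 °C for one to two hours. Plates will be blocked and used immediately, as prefusion F also decays at this temperature. We will neither chill blocked plates nor presume that ice is harmless.

2. A pilot will compare 4 °C and 20 °C at baseline, 12 hours, 24 hours and the longest proposed hold. Cold purification time will count toward exposure. An early pass will not validate a later time, since loss can be delayed.

3. Each condition will have at least three wells probed with prefusion-specific AM22 and three with palivizumab, which binds both conformations. Their background-subtracted signals will be P and T, respectively.

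4. We will compute the index P/(P + T) and divide it by the baseline index. This will be reported as relative retention, because it does not give the actual proportion of prefusion molecules.

5. We will adopt the condition with the highest retention and sufficient total signal, allowing refrigeration if the pilot supports it. Any overnight coat at 20 °C will be sealed and as short as practical. If neither overnight condition remains close to baseline, daily coating will continue.

6. Both control antibodies will appear on every comparison plate. Infectivity, if needed, will be titrated separately, because prefusion signal can outlast it.

The default buffer and timing are unvalidated, and the conformational evidence is confined to a single isolate in suspension. Our pilot will therefore use coated plates and be completed before any lot is judged.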